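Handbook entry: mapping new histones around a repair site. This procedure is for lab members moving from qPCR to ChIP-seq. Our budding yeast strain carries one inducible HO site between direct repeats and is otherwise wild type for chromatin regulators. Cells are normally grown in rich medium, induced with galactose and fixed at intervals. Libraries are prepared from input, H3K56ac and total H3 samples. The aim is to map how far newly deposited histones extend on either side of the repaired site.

These cells have active sirtuins right up to fixation. Those enzymes apparently clear newly deposited H3K56ac before it builds up, checkpoint activation notwithstanding, and deeper sequencing cannot recover an erased mark.

1. Split the culture and keep one half in 25 mM nicotinamide from induction onward. Inhibiting removal is what makes deposition visible, so expect little change in the untreated ratio.
2. Track cutting and repair in both halves, and fix samples frequently as product forms. Even the protected signal is temporary.
3. Take both immunoprecipitations from one chromatin preparation, because nucleosome occupancy changes during repair.
4. In each genomic bin, calculate (H3K56ac/input)/(H3/input) relative to the uncut sample. Display distant uncut regions separately, since the drug can alter acetylation globally.
5. Blot for Rad53 phosphorylation to see whether treatment changes the checkpoint.
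6. Map the region showing a transient gain in treated cells, and use H3 recovery to judge assembly. Baseline acetylation in transcribed genes may conceal the edges.

Support for this approach comes from one break system, so confirm the pulse by qPCR about 0.6 kb away before making libraries.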